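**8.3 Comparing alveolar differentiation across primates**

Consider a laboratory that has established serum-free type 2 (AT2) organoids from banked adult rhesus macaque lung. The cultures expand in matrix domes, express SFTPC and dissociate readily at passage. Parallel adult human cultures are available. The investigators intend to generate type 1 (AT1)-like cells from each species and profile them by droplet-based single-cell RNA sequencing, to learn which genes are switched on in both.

A droplet dataset represents only what survives conversion into a single-cell suspension. A differentiation medium must therefore be judged by the cells it releases intact, as well as by the markers it induces.

Conventional AT1 medium omits Wnt activators and growth factors and activates YAP with a LATS inhibitor. Although AT1 markers rise and SFTPC staining vanishes, adult human organoids may contract into vacuolated masses that separate only with damage. The omission is dispensable. LATS inhibition in full expansion medium generates strongly AGER-positive cells in growing organoids, from which sequencing-quality suspensions can be prepared.

The working procedure has five stages.

1. Allow roughly ten days of expansion.
2. Supplement the unchanged medium, with its CHIR99021, growth factors and routine inhibitors, with a LATS inhibitor. A provisional choice is 10 µM TRULI.
3. Renew this medium at intervals of two to three days for one week. Darkening, increased density and some adherence to plastic are expected.
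4. Disrupt the domes in TrypLE, about 1 mL per well of a six-well plate, and hold at 37°C. Pipette and examine at four-minute intervals until single cells predominate. Treated organoids may require thirty minutes, against two to four for untreated ones.
5. Dilute in 10 mL of cold wash medium and centrifuge at 400 × g for five minutes, repeating the wash if matrix persists.

The product is a mixture. AT1-like cells must be identified by markers such as AGER, and most correspond to an intermediate between AT2 and AT1.

This procedure comes from human cultures supplied with heregulin-1 rather than EGF, and its advantage rests on appearance, growth and handling. Transfer to macaque cannot be assumed. For each species, select dose and digestion time by the yield of live AGER-positive singlets per dome, and compare with undigested organoids stained for AGER and SFTPC. Otherwise, unequal cell loss could pass for an evolutionary difference.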